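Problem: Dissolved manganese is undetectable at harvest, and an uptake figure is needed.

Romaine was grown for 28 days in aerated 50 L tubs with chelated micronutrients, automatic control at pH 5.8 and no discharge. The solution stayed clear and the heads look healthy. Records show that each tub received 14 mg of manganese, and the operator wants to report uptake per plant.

Explanation: The crop took up at most 14 mg per tub. Plants sometimes contain all the depleted manganese and sometimes less than half. Chelation, steady pH and good balances for other nutrients do not tell you which applies. Precipitation or microbial oxidation may be responsible, but neither is confirmed.

Remedy: Divide the plants into young leaves, mature leaves and roots, then dry, weigh and analyze each fraction. Mature leaves can be several times richer in manganese, so young leaves alone will read low. Multiply each dry mass in kg by its concentration in mg/kg, add the products, and divide by the number of plants sampled.

Check: Add the whole tub's uptake to what remains dissolved, and divide by measured inputs. If most elements return 90 to 110% while manganese falls short, list the shortfall as unaccounted for. Do not credit it to roots, which may hold very little.

If the plants are gone: Report depletion as an upper bound, without a correction factor. An undetectable reading alone does not justify feeding more manganese.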